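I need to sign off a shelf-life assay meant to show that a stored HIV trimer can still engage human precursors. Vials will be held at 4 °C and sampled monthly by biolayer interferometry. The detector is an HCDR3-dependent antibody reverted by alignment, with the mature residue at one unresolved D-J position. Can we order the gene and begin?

The sampling seems fine. What stops me is that a gauge derived from one person will certify performance in everyone. If the property varies by chance between individuals, and our example was picked because it worked, the gauge may be lenient.

Our detector descends from a single successful recombination and still carries a residue from the mature antibody. Recipients won't necessarily share it. We could therefore go on passing vials that bind the detector well and typical precursors poorly. Evidence for this sort of bias is thin, and I can't predict its size here, but I can check whether our residue is typical.

I'll hold the order until the detector reflects the precursors most widely found in people. That means taking deep heavy-chain data from several unexposed donors and matching the region from the D motif through the end of HCDR3, at the same spacing, with a wildcard in the unresolved slot. With clonotypes counted once per donor, I'll divide each amino acid's count by all matches. Provided the leader recurs across donors, that's what we'll order, whether it is mature, D-encoded or something else.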